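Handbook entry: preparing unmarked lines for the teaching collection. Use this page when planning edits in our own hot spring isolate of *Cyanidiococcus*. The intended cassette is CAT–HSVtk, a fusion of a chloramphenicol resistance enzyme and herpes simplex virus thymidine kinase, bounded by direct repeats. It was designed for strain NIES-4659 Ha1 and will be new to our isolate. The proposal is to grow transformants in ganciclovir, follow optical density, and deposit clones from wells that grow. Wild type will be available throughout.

The cassette is moving into a different strain, so its drug response has to be established there. In haploid *C. yangmingshanensis* NIES-4659 Ha1 carrying CAT–HSVtk, ganciclovir only slightly slows growth, even at 2 mg/mL. In that line, 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) kills most marker-bearing cells within 7 days and spares wild type. Should our isolate tolerate ganciclovir too, a growing well would say nothing about marker loss.

1. Set up wild type and the marker strain in a 24-well plate. Wild type shows whether a dose harms cells that lack HSVtk.
2. Use the medium and temperature you will select in, chosen to suit our isolate, without chloramphenicol. A result under other conditions might not carry over.
3. Give each strain no drug, a ganciclovir series up to 2 mg/mL, and a separate 5-FdU series including 10 and 20 µg/mL. The untreated wells show normal growth.
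4. After 7 days, look for a dose that kills the marker strain and spares wild type. Slight slowing is inadequate, because marker-bearing cells would still crowd the culture.
5. If ganciclovir gives such a dose, keep using it. If neither drug does, check HSVtk sequence and expression and widen the range, since an inactive enzyme or unsuitable doses could be responsible.
6. If only 5-FdU does, select at that dose and allow 3 weeks. Keep wells that look dead, because rare marker-free cells need time to multiply.
7. Isolate clones and confirm marker loss by PCR before depositing them. Survival alone does not establish excision.

A new student asks, "Does anyone actually know why ganciclovir does so little in Ha1?"

The cause is still unexplained. It could lie in the host, the construct or the culture conditions, which is why we cannot predict our isolate's response. Run the 7-day plate and choose the drug from that.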